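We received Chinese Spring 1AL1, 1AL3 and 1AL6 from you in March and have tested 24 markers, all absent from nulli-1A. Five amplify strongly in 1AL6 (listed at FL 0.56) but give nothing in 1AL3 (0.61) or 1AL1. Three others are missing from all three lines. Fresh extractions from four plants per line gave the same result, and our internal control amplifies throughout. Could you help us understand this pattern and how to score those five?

The likeliest explanation is that 1AL6 retains some sequences from the distal part of 1AL, despite its listed breakpoint. Fraction length describes the visibly shortened chromosome, whereas PCR detects a sequence anywhere in the genome, so a band in 1AL6 does not establish a proximal position. The retained material may have moved to another chromosome, but that is unconfirmed, and seed lots may differ. Your repeat extractions and controls make PCR failure or a stray plant unlikely.

Please record the five as observed, and assign them to the distal bin, FL 0.61 to 1.00, on their absence from 1AL3 and 1AL1. The three missing from all three lines belong there too. Confirm the arm with the ditelosomics if you have not already. Bin your remaining markers using 1AL1 (0.17) and 1AL3, with the 1AL6 scores as a footnote. Do not make separate sub-bins of the five and the three, because what 1AL6 lacks need not be one continuous segment.

Other explanations are less likely. Fraction lengths are estimates, and 0.56 and 0.61 are close enough for their order to be wrong. The 1AL3 and 1AL6 seed could have been interchanged at either end, which would affect all four plants alike. Alternatively, 1AL3 could carry an additional interstitial deletion.

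The quickest check is to locate all 24 markers on the Chinese Spring reference sequence and sort your scores by position. With a simple terminal deletion, a line will switch from present to absent just once. If 1AL3 does so while 1AL6 regains markers further out, that supports retained distal material. If the five form a block proximal to the three, reversed breakpoints or exchanged seed remain possible. If 1AL3 regains markers, its structure needs checking too. A few extra markers spread along the distal arm would strengthen this test.

To check for exchanged seed, run two of the five on independently sourced 1AL3 and 1AL6, alongside markers with published scores in these lines. Please send us your score table and packet details so that we can compare them with our records. If doubt remains, C-banding or FISH can check the chromosomes, bearing in mind that 1AL6 also carries a 2BS deletion.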